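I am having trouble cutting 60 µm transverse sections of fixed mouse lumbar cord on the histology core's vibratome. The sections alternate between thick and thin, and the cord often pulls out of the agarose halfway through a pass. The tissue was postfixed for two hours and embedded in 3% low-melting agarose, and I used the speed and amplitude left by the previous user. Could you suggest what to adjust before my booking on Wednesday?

My best bet is that the cord is moving in the agarose, usually because meninges are still attached. The blade catches this tough layer and pushes the cord instead of cutting it, which would explain both symptoms. I'd make these changes, in order:

- Remove the dura and roots under a dissecting microscope, along with any pia that lifts without tearing the white matter.
- Blot the cord before embedding, since a film of buffer stops the agarose gripping. Swirl it in 4 to 5% low-melting agarose at about 40°C, then chill until completely firm.
- Embed a piece only 3 to 5 mm long, standing upright in a squat block with 2 to 3 mm of agarose around it. Superglue the flat, blotted base to a dry plate.
- Fit a fresh blade and tighten both the blade holder and specimen plate, as play in either gives alternating thickness.
- Start at 0.1 to 0.2 mm/s and 1 mm amplitude in cold PBS. If the machine has unitless dials, use a slow advance and fairly high vibration. Check the blade angle against the manual too.

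Watch the first few passes closely. If the cord bends or drags a thread of tissue, there is still membrane attached. If it slips out cleanly, leaving a smooth hole, blot and re-embed it. If the whole block rocks, shorten and reglue it.

Two hours of postfixation is normally enough after a good perfusion. If this cord feels soft, give it another few hours or overnight in 4% formaldehyde at 4°C, provided your antigens tolerate that.

Take two or three blocks on Wednesday so you can settle the settings on the least valuable one. Should it still misbehave, sink the remaining cord in 30% sucrose and cut it on a freezing microtome, which works well at 60 µm.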